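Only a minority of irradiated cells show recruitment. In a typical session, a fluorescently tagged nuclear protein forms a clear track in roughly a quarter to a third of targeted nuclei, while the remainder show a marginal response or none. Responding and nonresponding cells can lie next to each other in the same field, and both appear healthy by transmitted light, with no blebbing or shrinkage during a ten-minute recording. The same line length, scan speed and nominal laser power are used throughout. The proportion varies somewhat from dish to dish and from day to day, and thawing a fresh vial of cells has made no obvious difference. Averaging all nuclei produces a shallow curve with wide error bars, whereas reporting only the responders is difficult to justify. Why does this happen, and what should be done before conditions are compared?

The likeliest cause is cell cycle phase. Many repair proteins recruit mainly in S or G2, and a quarter to a third is a typical S phase fraction, which shifts with confluence and feeding. To test this, give 10 µM EdU for 20 minutes before irradiating on a gridded dish, then fix, relocate the recorded cells and stain for EdU, cyclin A and gamma-H2AX.

If nonresponders have equally strong damage stripes but differ in phase, the variation is biological. If their stripes are weak, suspect uneven sensitisation or focus. BrdU, if used, only enters replicating cells, so label at 10 µM for at least a full cycle, usually 24 to 48 hours, and focus on each nucleus. Also plot recruitment against starting brightness, because excess tagged protein can mask a track. If that explains it, sort for low expression. A splicing factor may instead recruit only in brighter nuclei, which have a surplus not occupied in splicing.

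Before comparing conditions, standardise seeding and define eligible cells independently of their response, for example with a live PCNA or FUCCI marker and a fixed brightness range. Synchronisation is a fallback, since thymidine blocks themselves cause damage.

Report all eligible cells, giving both the fraction above a preset threshold and the response amplitude across at least three independent experiments. Check each treatment's cell cycle profile too, as a shift can masquerade as altered recruitment.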